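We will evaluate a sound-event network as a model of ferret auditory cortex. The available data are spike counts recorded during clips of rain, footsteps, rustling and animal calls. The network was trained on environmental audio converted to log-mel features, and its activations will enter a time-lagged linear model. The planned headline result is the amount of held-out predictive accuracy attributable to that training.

A quick comparison against shuffled weights could overstate the headline result by counting information destroyed in the control as knowledge gained in training. Such a control can predict worse than the very spectrogram it receives.

We will instead generate untrained networks from the model definition, using default initialization and several seeds. No checkpoint values, including normalization statistics, will be imported, and the log-mel computation will be held constant.

To verify these networks, we will pass the log-mel features directly to the same linear model with matching lags. Their initial layers should achieve similar accuracy. A marked shortfall will halt the analysis until we have checked for saturated and unresponsive units.

The headline figure will equal trained accuracy less the seed-averaged untrained accuracy, even if that difference is small. We will accompany it with a log-mel or cochleagram baseline, whichever validates better.

How much shuffling would distort results for this species and these sounds is uncertain. Any shuffled run will therefore be compared with the default-initialized networks, and that difference will be reported separately.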